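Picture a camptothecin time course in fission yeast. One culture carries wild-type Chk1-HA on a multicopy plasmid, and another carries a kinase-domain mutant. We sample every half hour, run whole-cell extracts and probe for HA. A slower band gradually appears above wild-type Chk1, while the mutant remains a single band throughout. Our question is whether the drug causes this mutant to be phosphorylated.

We cannot tell yet. With multicopy expression, only a small fraction of Chk1 shifts, and a mutation can push that fraction below detection at every time point. The control shows only that we can see wild-type levels.

So take treated and untreated mutant, wild type, S345A and empty vector at a time when wild type responds strongly. Lyse them cold with phosphatase and protease inhibitors. Now comes the part that matters most. Immunoprecipitate from about 10 mg of protein, using enough mouse anti-HA to deplete Chk1. Wash the beads, boil them, and divide the eluate between two blots. Probe one for phospho-S345 and the other with rabbit anti-HA.

Any reproducible induced phospho-band means yes, however faint. You may say "no detectable S345 phosphorylation" only if that band is absent, recovery is comparable to wild type, wild type responds, and both negative controls lack phospho-signal. Otherwise the mutant is unresolved. The evidence for this approach is limited, so check survival too, and question your sensitivity if a negative mutant still protects cells.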